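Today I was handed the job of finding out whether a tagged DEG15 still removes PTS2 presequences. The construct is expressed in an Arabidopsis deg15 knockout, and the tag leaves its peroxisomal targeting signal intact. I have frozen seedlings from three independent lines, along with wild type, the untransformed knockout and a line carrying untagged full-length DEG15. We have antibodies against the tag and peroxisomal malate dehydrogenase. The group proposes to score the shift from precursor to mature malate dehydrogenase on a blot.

I will blot for malate dehydrogenase with the tagged lines directly beside the untransformed knockout, because the return of the mature band in that background answers the question.

I did pause over the substrate. When its precursor is mixed with a protease in a tube, the junction is so vulnerable that unrelated enzymes, or DEG15 in its general protease form, can generate the mature product. For that kind of experiment I would need thiolase and citrate synthase precursors. Here, though, cleavage takes place inside the plant, where maturation of malate dehydrogenase does depend on DEG15. The proposed readout is sound, and I can go ahead.

1. I will choose seedlings of the same age and growth conditions for every genotype.
2. I will grind them frozen and extract straight into denaturing sample buffer, so that the bands reflect what was present in the tissue.
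3. I will load equal amounts of protein on a gel that resolves a difference of a few kilodaltons. Wild type will mark the mature position, the knockout will mark the precursor, and the untagged line will show what rescue looks like.
4. After transfer, I will check loading with a total protein stain and probe for malate dehydrogenase.
5. From an unsaturated exposure, I will calculate mature signal divided by the sum of mature and precursor signals for each lane.
6. I will probe a duplicate blot for the tag. If a line fails to rescue, I need to know that its protein accumulates before calling it inactive, and a transcript measurement would not settle that.

If the tagged lines regain the mature band as the untagged line does, I will report that the fusion supports PTS2 processing in plants. If they contain the fusion protein but still resemble the knockout, I will report that it does not complement.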